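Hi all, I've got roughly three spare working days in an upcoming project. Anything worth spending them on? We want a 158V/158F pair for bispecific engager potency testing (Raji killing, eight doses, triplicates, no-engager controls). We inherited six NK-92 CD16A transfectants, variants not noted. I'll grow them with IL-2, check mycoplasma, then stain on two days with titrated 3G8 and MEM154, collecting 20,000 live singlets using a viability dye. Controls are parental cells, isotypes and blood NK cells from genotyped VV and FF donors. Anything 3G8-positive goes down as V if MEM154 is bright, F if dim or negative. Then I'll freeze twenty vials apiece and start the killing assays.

Take one of your transfectants as it goes into the staining tube. How much MEM154 it binds depends on both the residue at 158 and the number of receptors on its surface. A V line with weak expression, or one that has shed CD16 during handling, could be 3G8-positive and MEM154-dim, and your rule would call it F. Reading MEM154 relative to 3G8 would help, but the donor cells only show how the alleles look at natural expression levels. Staining twice would reproduce a stable expression difference perfectly well.

The other routine worries are covered. The viability dye removes sticky dead cells, parental cells and isotypes establish background, and 20,000 events is plenty. Mycoplasma is already on your list.

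What bothers me more is that nobody recorded what went into these six lines, while your rule allows only two answers. CD16A constructs are also made with other changes, including cleavage-resistant substitutions such as S197P and altered signalling domains. Such a receptor could stain as a perfectly respectable V or F. Once it met an engager-coated Raji cell, though, it might stay on the surface when the normal receptor would be shed, or signal more strongly, and you would credit the difference in killing to residue 158. The no-engager wells wouldn't reveal that, because the receptor isn't being engaged there. I don't know that any of your lines carries such a change, but these two antibodies can't exclude it, and the mistake would go into every frozen vial.

I'd spend the spare days sequencing the whole transgene coding region in all six lines before banking. Use vector primers if you can identify the backbone, or otherwise amplify the intronless insert, so that you aren't reading NK-92's own FCGR3A gene. If you find V and F lines that are otherwise identical, take the pair closest in 3G8 intensity from your planned staining, then freeze and start the assays. If no such pair exists, obtain or make the missing partner before doing any potency comparisons.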